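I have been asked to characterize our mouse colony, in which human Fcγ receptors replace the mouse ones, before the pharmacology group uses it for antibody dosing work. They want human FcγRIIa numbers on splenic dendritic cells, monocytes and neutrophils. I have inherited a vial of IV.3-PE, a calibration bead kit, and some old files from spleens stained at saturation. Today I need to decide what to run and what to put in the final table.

These numbers arise when fluorescence from bound antibody is converted to sites using beads of known capacity. The conversion counts every bound IV.3 molecule, whichever receptor holds it. IV.3 prefers FcγRIIa, but at saturation it binds human FcγRIIb too, and these mice carry both. The old files therefore represent roughly IIa + f × IIb, with f being the fraction of FcγRIIb bound. Less antibody would undercount IIa, and background subtraction would leave the extra binding in.

So I need to mask FcγRIIb in every measurement tube. One preliminary check would not do, because the error changes with each population's FcγRIIb level.

I will keep fresh, washed splenocytes on ice in buffer with azide to hold surface receptor numbers steady. I can use an Fc block, provided that staining with and without it shows no competition with detection. Next comes unlabeled 2B6 at 10 µg/mL for about 15 minutes, as the aglycosylated N297Q variant, whose Fc binds Fcγ receptors poorly. Without washing, I will add saturating IV.3-PE and the lineage antibodies, wait about 20 minutes, and wash cold.

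Each run needs anti-mouse capture beads stained at the same IV.3 concentration. I must titrate on cells and beads separately, since one can saturate before the other. I will fit log capacity against log fluorescence, convert the stained and fluorescence-minus-one signals, and subtract the latter. The table will say antibody-binding sites per cell, because bivalent binding can undercount receptors by up to twofold.

Not every laboratory sees the same cross-reactivity, and human expression patterns may not carry over to this strain, so I will include unblocked comparison tubes. I expect 2B6 to take B cells close to background and to change little on cells carrying mostly IIa. If B cells remain positive, I will titrate it upward. The drop in each target population will estimate the error avoided.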